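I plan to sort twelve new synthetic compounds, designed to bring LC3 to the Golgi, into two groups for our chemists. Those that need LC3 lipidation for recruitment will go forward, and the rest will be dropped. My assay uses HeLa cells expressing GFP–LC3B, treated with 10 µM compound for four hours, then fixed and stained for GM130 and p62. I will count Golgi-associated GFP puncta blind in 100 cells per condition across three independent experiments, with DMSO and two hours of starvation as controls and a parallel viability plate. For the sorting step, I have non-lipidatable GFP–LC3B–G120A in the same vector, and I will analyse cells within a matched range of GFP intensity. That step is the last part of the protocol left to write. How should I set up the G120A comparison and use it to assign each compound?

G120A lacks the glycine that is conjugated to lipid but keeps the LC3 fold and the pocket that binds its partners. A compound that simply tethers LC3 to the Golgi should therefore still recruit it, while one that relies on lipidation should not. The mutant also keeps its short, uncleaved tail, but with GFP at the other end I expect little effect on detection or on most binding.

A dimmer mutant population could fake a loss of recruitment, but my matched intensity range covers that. Could the mutant stay diffuse even with a compound that does not need lipidation? These cells still make their own LC3, which can be lipidated and which I cannot see. If a compound creates a limited number of binding sites at the Golgi, LC3 with a membrane anchor might occupy them in preference to G120A. I would then mistake a preference for a requirement and advance the wrong compound. I do not know how often that happens, but matching intensity cannot exclude it, so I need cells in which LC3 is not lipidated.

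I will express each reporter in ATG5 knockout HeLa cells and their parental line, confirming by immunoblot that the knockout lacks lipidated LC3. All four combinations will receive the compounds, DMSO and starvation. Because knockouts accumulate p62 aggregates, I will exclude those bodies and measure each increase over that combination's own DMSO count.

A compound goes forward if it recruits only the normal reporter, and only in parental cells. If it recruits both reporters in knockouts, I will drop it, even if G120A stayed diffuse in parental cells.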